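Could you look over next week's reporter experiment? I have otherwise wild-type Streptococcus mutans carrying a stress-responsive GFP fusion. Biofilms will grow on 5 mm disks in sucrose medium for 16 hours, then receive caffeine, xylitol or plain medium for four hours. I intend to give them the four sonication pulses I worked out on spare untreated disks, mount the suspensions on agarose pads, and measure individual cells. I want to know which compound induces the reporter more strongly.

Reset the sonication using treated disks first. Both compounds can strengthen a biofilm in four hours, probably by inducing the lectin GbpC, which anchors cells to the matrix. Expect four pulses to leave large aggregates. Your segmentation would reject them, possibly losing the brightest cells and changing which compound wins. That bias is inferred, so check whether measured induction shifts as dispersal improves.

Put pilot disks from all three groups in 750 µl of buffered saline each. In an ice-cold cup horn at full amplitude, try 4, 8, 12 and 16 pulses lasting 10 seconds, with 10-second rests. Twelve is a reasonable first guess, although instruments differ.

For three or more brightfield views per sample, calculate the share of total cell area lying in objects bigger than two cells. Thick clumps hold more cells than their area suggests.

Take the fewest pulses that break up the hardest group, and give every disk that number. Once the clumped share is equally small everywhere, and control brightness and viability are undiminished, compare the GFP distributions.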